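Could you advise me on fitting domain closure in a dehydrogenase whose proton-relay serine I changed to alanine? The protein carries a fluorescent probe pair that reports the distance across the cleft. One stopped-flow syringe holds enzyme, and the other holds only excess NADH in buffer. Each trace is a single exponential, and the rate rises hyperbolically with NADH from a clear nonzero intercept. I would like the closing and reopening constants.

Relay mutants give misleading plateaus when closure is driven by a trapping ligand that must undergo slow chemistry after it binds. Your syringes contain no such ligand, and your probe reports the movement itself, so the standard analysis applies.

For rapid binding followed by closure, fit k_obs = k_open + k_close[NADH]/(K_d + [NADH]), where K_d describes the initial open complex. The intercept gives reopening, and the plateau minus the intercept gives closing. Fit wild type the same way and report both constants with their uncertainties.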